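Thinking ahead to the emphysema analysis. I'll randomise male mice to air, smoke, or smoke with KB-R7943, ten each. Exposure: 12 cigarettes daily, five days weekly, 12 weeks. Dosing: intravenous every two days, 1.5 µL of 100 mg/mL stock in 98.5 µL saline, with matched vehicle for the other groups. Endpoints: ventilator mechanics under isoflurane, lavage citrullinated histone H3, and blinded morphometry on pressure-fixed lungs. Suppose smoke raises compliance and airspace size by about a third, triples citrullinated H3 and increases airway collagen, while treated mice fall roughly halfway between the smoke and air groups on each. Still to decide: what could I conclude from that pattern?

I could conclude that KB-R7943 partly protects male mice against smoke-induced emphysema and airway remodelling, roughly halving the changes, provided the confidence intervals for treated versus smoke-only mice support the differences. The protection would be accompanied by less citrullinated H3, consistent with reduced formation of neutrophil extracellular traps.

The strength of the pattern is that separate measurements agree. Destruction of alveolar walls enlarges airspaces and reduces elastic recoil, which raises compliance, so improvement in both points to preserved tissue. Pressure fixation and blinding make the morphometry comparable, while randomisation and matched vehicle cover starting differences, solvent and repeated injections.

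With no air-plus-drug group, could twelve weeks of inhibitor have shifted the readouts regardless of smoke? Each injection delivers 150 µg, or roughly 6 mg/kg in a 25 g mouse. To mimic this protection, that dose would have to shrink otherwise normal airspaces and lower compliance by about a sixth, which is a large change in an already formed lung. The plausible way for a drug to stiffen lungs is through injury and fibrosis, but that should add collagen and inflammation, whereas treated mice would have less collagen and less citrullinated H3. Nor could suppression of baseline H3 reasonably explain a fall from three times to twice the air value, since it would have to remove the entire baseline amount. An effect independent of smoke is therefore a poor explanation, and the three groups answer the question I am asking.

I will report each endpoint as the treated versus smoke difference with its interval, using the air group to show how much damage remains. Since dosing runs alongside exposure, I will describe the result as partial prevention of smoke injury by the compound.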